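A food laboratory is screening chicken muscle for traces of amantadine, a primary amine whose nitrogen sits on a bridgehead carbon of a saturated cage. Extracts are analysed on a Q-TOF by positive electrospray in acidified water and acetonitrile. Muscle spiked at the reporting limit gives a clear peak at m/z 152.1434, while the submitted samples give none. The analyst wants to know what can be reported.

Question 1. What is the standard way to search these data, and where can it fail?

Answer. One extracts a narrow window around the calculated [M+H]⁺. This can give false negatives for readily oxidised amines, such as N-aminoindolines, whose signal may lie mostly 2.01565 Da lower because two hydrogens have been lost.

Question 2. Does that weakness affect this screen?

Answer. It does not, because amantadine has no easy dehydrogenation route. The carbon bearing its nitrogen carries no hydrogen, and losing two hydrogens cannot make the saturated cage aromatic. The spike also shows that the ordinary ion is detectable at the level that matters. A signal at 150.1277 would be no basis for reporting amantadine.

Question 3. How should the analyst finish the job?

Answer. The analyst should keep 152.1434, using about ±0.003 Da if mass accuracy permits, and inspect each sample at the standard's retention time. Once blanks and recovery checks are acceptable, samples without a matching peak are reported as below the reporting limit.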